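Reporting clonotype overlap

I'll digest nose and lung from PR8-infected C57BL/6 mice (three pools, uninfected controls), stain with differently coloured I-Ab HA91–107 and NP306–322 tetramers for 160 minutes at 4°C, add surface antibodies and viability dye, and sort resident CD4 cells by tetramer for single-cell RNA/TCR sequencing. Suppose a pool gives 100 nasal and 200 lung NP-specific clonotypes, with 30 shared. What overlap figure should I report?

One thing that could distort your count is cells entering the NP gate through nonspecific binding or sorting errors. However, the two tetramer colours let you exclude double-positive sticky cells, the viability dye removes dead ones, and uninfected tissue gives an indication of background. Stray cells would mostly add unshared clonotypes. Even if a tenth of each list were unshared contaminants, overlap across the combined list would move only from 11% to about 12.5%, so this is unlikely to change your reading.

Sampling matters more for interpretation. Digestion and sequencing recover only some cells, so a clone seen in one tissue may have been missed in the other. Your figure therefore describes the recovered repertoires, and the unshared clones cannot be called tissue-exclusive.

Report 30 shared NP-specific clonotypes out of 270 distinct ones, an observed Jaccard overlap of 11.1%. Add that these represent 30% of nasal and 15% of lung clonotypes, so the denominator is clear. Calculate this separately for each pool, comparing nose and lung from the same mice, and give the cell numbers and your clonotype definition, ideally paired alpha and beta nucleotide sequences.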